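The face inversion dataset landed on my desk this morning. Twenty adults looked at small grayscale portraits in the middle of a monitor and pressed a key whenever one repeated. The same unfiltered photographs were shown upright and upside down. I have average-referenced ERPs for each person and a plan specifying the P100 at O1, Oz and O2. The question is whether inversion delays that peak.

Is there any reason to depart from the plan? There would be if one condition used small, central high-pass faces. Isolated fine detail can turn the deflection negative across O1, Oz and O2, and collapsing conditions can conceal it. That calls for PO7 and PO8 throughout, with polarity checked per condition and no assumed order of latency or amplitude. Not every lab finds the reversal, so it has to be checked in the waveforms.

Our photographs are unfiltered, though, and turning them upside down preserves their balance of coarse and fine detail. The planned sites are appropriate.

I will take my usual look at the upright and inverted grand averages, then set a shared window of 60 to 140 ms, lengthening it if either peak lies near the end. For each person and orientation, I will take the highest local maximum from the occipital cluster and make sure it comes before the N170. A paired comparison of those latencies will answer the question.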